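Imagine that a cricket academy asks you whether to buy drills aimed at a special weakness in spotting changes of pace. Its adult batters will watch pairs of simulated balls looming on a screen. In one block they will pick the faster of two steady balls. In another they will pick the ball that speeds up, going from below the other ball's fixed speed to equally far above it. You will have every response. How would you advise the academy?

Your advice hangs on the horizontal axis of your graph. Call the fixed speed V, and let the changing ball go from V − d to V + d. Plot the total rise, 2d, and a batter with no special weakness comes out some 1.4 to 2 times worse, because that rise is double the separation between the balls. You could sell the drills on arithmetic alone.

Plot d instead, the finishing speed minus V. For steady balls, plot Δ, the test speed minus V. Read both at 75% correct, put a confidence interval on d/Δ, and show the total rise in a second graph.

Now suppose the ratio is about 1. The better bet with looming balls is that batters are comparing starting or finishing speeds, in which case they are equally sensitive. The outside chance is that they use the rise itself, but clumsily, so that a real cost is hidden. Varying base speed widely between balls helps separate these accounts, since surviving that points to use of the rise. Count these data towards the purchase only if d/Δ is reliably above 1.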